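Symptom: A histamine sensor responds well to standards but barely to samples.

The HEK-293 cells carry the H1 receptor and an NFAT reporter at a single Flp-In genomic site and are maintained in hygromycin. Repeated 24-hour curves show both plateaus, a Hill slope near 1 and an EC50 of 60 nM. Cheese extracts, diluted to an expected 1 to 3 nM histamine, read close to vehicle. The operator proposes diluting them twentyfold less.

The receptor already sits at one defined genomic site, so the measured EC50 is a sound basis for choosing a dilution. An EC50 deserves suspicion when receptor and reporter are transiently co-transfected. That format can understate sensitivity a hundredfold or more, probably because plasmid load differs among cells, and it calls for remeasurement after integration. These cells have no such variation to remove.

Go ahead with the more concentrated samples.

1. Calculate the expected fraction of the response range as c/(c + EC50), which applies when the Hill slope is 1. At 1 to 3 nM, this is only about 2 to 5%, which explains the weak readings.
2. Dilute twentyfold less. The resulting 20 to 60 nM should give 25 to 50% of the range.
3. Run triplicates beside standards in a matched matrix, and check spike recovery and viability, since stronger extract may disturb the cells.
4. Accept readings that change with dilution, exceed the vehicle mean plus three standard deviations, and are blocked by an H1 antagonist.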